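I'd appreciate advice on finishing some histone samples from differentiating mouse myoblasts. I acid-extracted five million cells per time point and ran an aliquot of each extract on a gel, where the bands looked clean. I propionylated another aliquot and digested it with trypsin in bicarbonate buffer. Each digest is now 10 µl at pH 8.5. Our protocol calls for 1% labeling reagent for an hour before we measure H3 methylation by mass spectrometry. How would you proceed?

Add 3 µl of fresh 1% (v/v) phenyl isocyanate (PIC) in acetonitrile to each digest and incubate for 60 minutes at 37 °C, just as you planned. Dispense it in the fume hood, as it is an inhalation hazard.

That dose falls short when peptides have been digested in gel pieces and extracted from them. Such samples call for a 5% stock and 90 minutes to reduce the signal lost to unlabeled forms. Your gel served only to inspect a separate aliquot. The material going to the instrument was digested in solution, and there is no evidence that a clean digest like yours needs the stronger treatment.

Once the hour is up, acidify with 8 µl of 1% trifluoroacetic acid, lower the acetonitrile content by dilution, and desalt. Use your normal gradient for PIC-labeled histones. For routine quality control, let the N-terminal label (+119.0371 Da) vary in one search and glance at the most intense peptides. Then go on to compare methylation across your time points.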